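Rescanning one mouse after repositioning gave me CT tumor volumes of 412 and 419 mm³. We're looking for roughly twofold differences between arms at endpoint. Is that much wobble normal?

Yes, that is normal, and it is good repeatability for CT. The two scans differ by 7 mm³, or about 1.7%, while a twofold effect at that size means a difference of 200 to 400 mm³.

Repositioning changes how the tumor sits on the voxel grid and slightly alters which edge voxels get counted. On a roughly spherical tumor of this size, shifting the whole boundary by about 0.03 mm accounts for the entire difference. One pair of scans isn't a formal estimate of precision, but even several times that error would have little effect on your comparison.

Your ability to detect a twofold difference will depend mainly on variation between mice, which is often 30 to 50% within an arm. At that spread, roughly five to nine mice per arm gives about 80% power for a single two-sided comparison at the 5% level, before allowing for losses. Your own control data are the best guide to where you fall in that range.

Carry on with one scan per mouse per time point. Keep the scan settings, any contrast timing and the segmentation method the same, and outline the tumors blind to treatment. At endpoint, compare log-transformed volumes, which suits the way tumor sizes spread and gives you the fold difference with a confidence interval.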